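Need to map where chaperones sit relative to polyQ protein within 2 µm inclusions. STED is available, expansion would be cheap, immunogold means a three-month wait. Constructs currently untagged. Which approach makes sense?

I'd start with expansion microscopy, then use STED on the best samples. Fourfold expansion gives roughly 70 nm resolution on a confocal, enough to distinguish shell from core in a 2 µm inclusion. Your bigger problem is labeling, because hidden epitopes or poor penetration can make an evenly distributed protein look like a ring.

Choose a protocol that stains after denaturation and expansion, such as U-ExM, since this improves access and works with untagged constructs. Try an antibody against a region flanking the polyQ tract, as tract-binding antibodies often miss aggregated protein, and test the chaperone antibodies under the same conditions. Add a fluorescent NHS ester to show total protein. Measure inclusion diameters before and after, because fibrillar cores may expand less than the surrounding cell, and compare radial intensity profiles across 20 to 30 inclusions per experiment.

For huntingtin exon 1, rings can depend on the clone, so first co-stain unexpanded cells, without retrieval, using C-terminal and proline-repeat antibodies from different hosts. The former tends to label rims, while the latter can fill interiors (try several clones). If one fills the other's ring, epitope availability differs and general antibody exclusion is unlikely. Recheck after expansion, which may change the pattern.

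STED is the better choice if the cores resist expansion, giving around 50 nm laterally with dyes such as STAR RED and Alexa Fluor 594. Start cloning Halo or SNAP fusions now, since their small ligands provide a good check on any ring. Keep expression low and dilute tagged polyQ with untagged.

Immunogold on sections is worth the wait only if you need chaperone positions relative to fibrils, or the other methods disagree. If you can cancel freely, book it now.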